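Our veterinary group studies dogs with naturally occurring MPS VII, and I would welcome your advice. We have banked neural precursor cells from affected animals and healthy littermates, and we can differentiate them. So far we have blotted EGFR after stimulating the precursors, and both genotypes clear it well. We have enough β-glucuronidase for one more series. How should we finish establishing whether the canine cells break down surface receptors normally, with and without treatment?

Spend the enzyme on differentiated neurons, and follow two receptors that enter by different routes. Human MPS VII neurons can remove EGFR on schedule yet fail to remove CAR, the raft-associated coxsackievirus and adenovirus receptor. That failure can be absent in precursors and reversible with enzyme. Simply adding a treated arm to your present assay could leave you dismissing a real defect and a working treatment.

Begin by confirming that your antibodies recognize canine EGFR and CAR. Check that differentiation gives similar proportions of neurons in both genotypes, since glia also contribute to a lysate.

Then run a pilot on healthy neurons. Expose one set of wells to EGF and another to recombinant canine adenovirus type 2 fiber knob protein, which triggers CAR uptake. Use 200 ng/mL for 15 minutes at 4°C, followed by ligand-free medium at 37°C. Collect EGFR samples at 0, 0.5, 4 and 24 hours and CAR samples at 0, 0.5 and 2 hours. These settings suit human progenitors, so alter them until both bands fall convincingly.

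For the main series, use healthy, affected and treated affected neurons, with precursors alongside to test the effect of stage. Divide each receptor band by actin, divide that ratio by its baseline value, and multiply by 100. Assess genotype and treatment for each receptor individually.

Reserve coverslips for receptor and LAMP1 staining to see whether cargo reaches lysosomes. If material allows, include surface labeling and a lysosomal inhibitor, because whole-cell blots cannot separate stalled uptake from stalled digestion. Probe LC3-II for another view of the enzyme response.

If affected neurons retain only CAR, you have a cargo-selective endolysosomal defect, and renewed clearance after treatment shows correction. If both receptors clear, limit your conclusion to those two. The human evidence is slight, the role of entry route is unproven, and dogs may differ, so use cells from several animals.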